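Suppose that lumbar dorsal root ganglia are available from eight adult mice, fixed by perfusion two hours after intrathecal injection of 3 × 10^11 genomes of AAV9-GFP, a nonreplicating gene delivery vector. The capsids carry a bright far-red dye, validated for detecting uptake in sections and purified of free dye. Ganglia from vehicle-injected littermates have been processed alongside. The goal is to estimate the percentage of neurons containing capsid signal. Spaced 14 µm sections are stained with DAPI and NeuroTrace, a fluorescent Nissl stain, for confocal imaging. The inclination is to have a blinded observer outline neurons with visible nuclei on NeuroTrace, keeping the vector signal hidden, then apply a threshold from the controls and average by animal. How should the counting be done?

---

Outlining on NeuroTrace makes the denominator depend on Nissl staining, so I wonder whether the vector could change which neurons are recognizable. The stain binds ribosomal RNA, and injured sensory neurons can disperse their Nissl substance. That response generally takes a day or more, however, and AAV-associated ganglion toxicity develops over days to weeks. At two hours, neurons containing capsid should stain like their neighbors. GFP expression should likewise be negligible, so it will neither contaminate a channel nor unblind the observer.

NeuroTrace also labels satellite glia, which wrap each neuron closely and might take up capsid themselves. Could their signal be credited to the neuron? Neuronal bodies are roughly 15 to 50 µm across, whereas a confocal optical section is around a micron or two thick. At the level of the nucleus, there is ample cytoplasm distinguishable from the rim, and DAPI identifies the small, dense glial nuclei. Ordinary outlining should separate them.

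Requiring a visible nucleus slightly favors cells with larger nuclei, since the chance of appearing scales with section thickness plus nuclear diameter. For nuclei of 10 and 15 µm, that means 24 against 29, or about a fifth more. Even if large neurons made up 30 percent of the population and were 80 percent positive, against 40 percent for the rest, the estimate would move only from 52 to about 54 percent. That is minor for this purpose, and spacing the sections prevents double counting.

Adult neurons also contain autofluorescent lipofuscin, but its emission is weaker in the far red. The littermates share that background and any bleed-through from the stains, so their threshold accounts for both. With free dye removed, signal above it is reasonably attributed to capsid.

I am confident that the proposed counting suits the question. Have the blinded observer outline nucleated neurons with the vector channel hidden, apply the control threshold, and calculate a percentage for each mouse before averaging across the eight animals.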